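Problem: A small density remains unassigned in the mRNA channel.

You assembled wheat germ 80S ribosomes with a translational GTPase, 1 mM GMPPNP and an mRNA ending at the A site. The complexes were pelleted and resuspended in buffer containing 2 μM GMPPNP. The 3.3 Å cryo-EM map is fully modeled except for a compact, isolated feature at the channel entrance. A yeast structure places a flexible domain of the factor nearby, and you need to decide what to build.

Likely cause: GMPPNP may have stayed behind from assembly. The short mRNA leaves stacking surfaces and basic residues free to hold a nucleotide, even when the GTPase site is filled.

The final buffer is a poor guide, because the actual concentration is roughly C_buffer + f × C_assembly, where f is the fraction of the final volume carried over. If f were 0.03, your 2 μM would be 32 μM. A guessed affinity cannot exclude binding either.

Remedy: Compare the feature with a nucleotide elsewhere in the map. If the sizes match, fit GMPPNP before trying the yeast domain. Look for a flat, stacked base and phosphates beside basic residues or magnesium. Compare other additives and ions, refining against one half-map and checking against the other. Start with protein or RNA only if the feature proves domain-sized or joins a chain.

Report a good fit as consistent with GMPPNP, probably from reconstitution at 1 mM, and attach no mechanism. Leave an ambiguous feature unmodeled. Evidence for such retention is thin, so test it by omitting or replacing the analog.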